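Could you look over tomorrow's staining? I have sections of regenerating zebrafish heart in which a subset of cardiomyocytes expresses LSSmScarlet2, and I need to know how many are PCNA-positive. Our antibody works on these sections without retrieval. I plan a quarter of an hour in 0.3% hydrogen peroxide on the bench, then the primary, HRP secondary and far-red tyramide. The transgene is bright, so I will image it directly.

Drop the peroxide incubation and replace the HRP and tyramide with a secondary carrying a far-red dye. Although 0.3% sounds mild, a quarter of an hour can erase LSSmScarlet2 fluorescence entirely, despite the protein's tolerance of acid and denaturants. You would then see PCNA without knowing which cardiomyocytes were labelled. A dye-conjugated secondary makes endogenous peroxidase irrelevant, so nothing needs quenching. Losses in fixed heart have not been pinned down, so take one section through first, comparing matched images from before and after to see that weakly labelled cells are still countable.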